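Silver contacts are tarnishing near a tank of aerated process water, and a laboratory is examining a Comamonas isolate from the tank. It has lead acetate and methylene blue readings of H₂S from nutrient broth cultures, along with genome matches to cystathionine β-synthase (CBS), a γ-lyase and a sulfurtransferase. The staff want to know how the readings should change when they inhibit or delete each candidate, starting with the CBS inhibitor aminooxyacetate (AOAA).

Every sulfide reading arises from two competing processes. Some enzymes release sulfide, others capture it, and the assay sees the remainder. Per unit of biomass, write N = P − C, for net release, production and consumption.

Suppose an inhibitor removes a fraction p of production and a fraction c of consumption. To a first approximation, release becomes (1 − p)P − (1 − c)C, so the change is cC − pP. The familiar rule that inhibitors lower H₂S silently sets cC to zero.

That assumption is unsafe for AOAA. Bacterial CBS matches are often CysK or CysM, which capture sulfide with O-acetylserine and depend on pyridoxal phosphate, the cofactor AOAA attacks. If the main producer keeps working, cC exceeds pP and the reading rises. Rich broth does not guarantee a negligible C, and a low dose does not guarantee a negligible c.

The procedure follows from this.

1. Assign each homolog to P or C by its annotated reaction.
2. List each inhibitor's possible targets in both terms and predict the sign. For AOAA, expect an increase with cysteine synthases and a possible decrease with a true CBS.
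3. Compare untreated cultures with ones given 50 μM AOAA, 7.5 mM propargylglycine for γ-lyases, or 3 mM aspartate for the sulfurtransferase route.
4. Read 2% lead acetate strips after about 20 hours, keeping controls unsaturated so that either sign is detectable. Normalize to density, quantify by methylene blue, and titrate, since p may grow with dose.
5. Delete and complement genes from both terms. Losing cysK should raise N and leave AOAA little to act on.
6. Remove the dominant producer and supply 10 mM cysteine to expose small contributions to P.

Support for the rise is limited to Shewanella oneidensis, without direct measurement of CysK inhibition, so step 5 is your check. Anaerobic sulfite or thiosulfate respiration adds another production term and needs its own experiment.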